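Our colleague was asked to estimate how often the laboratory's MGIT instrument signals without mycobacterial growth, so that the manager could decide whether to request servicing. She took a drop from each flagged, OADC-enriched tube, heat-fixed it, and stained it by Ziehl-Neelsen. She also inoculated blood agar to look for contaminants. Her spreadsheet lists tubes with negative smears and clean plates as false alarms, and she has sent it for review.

Most people would do as she did and divide the apparent false alarms by the number of flagged tubes. That calculation assumes that bacilli placed on a slide stay there. In fact, heat-fixed broth smears wash off readily, even when they contain albumin. Some of her false alarms may be true positives whose cells were rinsed away.

She should repeat the smears with UV-C exposure after heating, which turns the albumin into an effective adhesive.

1. Confirm that each tube received OADC. The usual level of roughly 0.5% albumin is sufficient.
2. Spread 30–50 µL in a thin circle 1 cm wide, and air-dry it fully.
3. Heat-fix for 2 hours at 65°C.
4. Expose the uncovered smear, facing the lamp, for 10 minutes in a crosslinker at about 3.5 mW/cm². At another irradiance, divide 2,100 by the value in mW/cm² to get a starting time in seconds. A closed biosafety cabinet's germicidal lamp needs at least 4 hours.
5. Stain as before, handling the slides as potentially viable.

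She should settle the exposure first with one known positive culture. This takes triplicate slides at several times, each paired with a slide shielded by dark paper. A retained film looks hazy, but so does cell-free medium, so she must count bacilli in 100 fields at 1,000× on coded slides. The shortest exposure leaving plenty of well-stained cells is the one to use.

The new smears will carry more red background, debris and contaminants. Because the method's false-positive rate is unmeasured, every batch needs an uninoculated medium control. UV can also weaken acid-fast staining, so performance on sparse cultures needs a separate check.

She can then recalculate the proportion, describing tubes that remain negative as unconfirmed signals. The present spreadsheet cannot tell the manager whether the instrument is at fault.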